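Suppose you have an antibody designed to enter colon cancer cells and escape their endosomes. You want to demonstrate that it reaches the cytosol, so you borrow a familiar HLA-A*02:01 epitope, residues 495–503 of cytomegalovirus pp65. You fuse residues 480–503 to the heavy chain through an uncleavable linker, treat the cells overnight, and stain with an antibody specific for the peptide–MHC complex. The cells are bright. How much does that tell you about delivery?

It tells you very little, because you stopped at 503. That residue is the epitope's C-terminal anchor, and leaving it at the end lets the fusion load MHC-I on the outside of the cell. Your uncleavable linker does not prevent this. Even an antibody that never escapes could look successful.

Build 480–516 instead. Those 13 additional native residues block surface loading, and the proteasome must remove them before the epitope can appear. Why not add just one? Very short tails seem to be processed poorly, so you would lose the real signal too. Use at least seven, and preferably 13–16. The mechanism is inferred and the lengths come from this epitope on one platform, so check your own fusion.

Apply about 4 µM for 3 hours at 4 °C and, in separate wells, for 18 hours at 37 °C. You want staining only in the warm wells. Next, confirm that TAP knockout substantially lowers it, and that an escape-deficient antibody and receptor-negative HLA-A*02:01 cells give background. Now your bright cells are evidence of cytosolic delivery.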